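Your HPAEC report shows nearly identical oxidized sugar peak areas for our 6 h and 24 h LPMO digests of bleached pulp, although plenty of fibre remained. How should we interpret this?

The reaction most likely stopped before 6 h. Leftover fibre is normal, since LPMOs only reach its surface. To find the cause, split a stalled digest and compare these additions with an untouched portion:

- If fresh enzyme alone restarts it, the LPMO was inactivated, which is my best bet. Reductant often remains, so just repeat the original enzyme dose. In future, use less reductant, remove free copper or increase pulp loading.
- If 1 mM ascorbate alone works, the reductant ran out, so feed it in small doses.
- If enzyme plus ascorbate beats either alone, replenish both. Otherwise avoid combining them, since extra ascorbate can lower the yield, probably through peroxide damage to the new enzyme.
- If fresh pulp is needed too, accessible sites were exhausted, and refining should help.

The report covers only soluble products, so check for continuing fibre oxidation by digesting the washed, boiled pellets with LPMO-free cellulase. Next time, add samples at 0.5, 1, 2 and 4 h to locate the plateau.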